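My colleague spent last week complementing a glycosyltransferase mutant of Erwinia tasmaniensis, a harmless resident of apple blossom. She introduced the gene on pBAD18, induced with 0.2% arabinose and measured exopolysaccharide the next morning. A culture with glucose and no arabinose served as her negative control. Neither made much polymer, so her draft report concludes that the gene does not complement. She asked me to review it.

The conclusion is premature. Glucose represses the leaky expression that might have rescued the mutant, while full induction can make enough enzyme to suppress production. She should repeat without glucose, at zero and 0.2% arabinose, giving both mutant and wild type the gene or empty vector, and compare polymer per cell at equal growth phase. Reliable uninduced rescue would demonstrate complementation. If inducing the gene impairs wild-type production or growth, her induced failure is uninformative. The effect has little documentation, but these cultures will show whether it applies.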